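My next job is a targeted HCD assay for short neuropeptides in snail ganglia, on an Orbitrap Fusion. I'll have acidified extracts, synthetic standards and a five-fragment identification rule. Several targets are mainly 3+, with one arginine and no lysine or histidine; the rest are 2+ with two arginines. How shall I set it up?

One setting across such different ions would underrate those it suits least. DNA-based sensors show the danger: a strand that binds perfectly well can be silent at the screening temperature. Collision energy is my equivalent, and I suspect the default would hide the 3+ targets.

Among HLA ligands, ions with charge above their Arg, Lys and His count can peak at normalized energies in the mid-teens, about half the default, probably owing to a free proton. Scoring the fifth fragment doesn't prevent that, since several are already plentiful.

My peptides and instrument may differ, so I'll infuse each standard from about 4 to 42 in steps of 2. I'll pick the energy where the fifth strongest fragment of three or more residues is highest.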